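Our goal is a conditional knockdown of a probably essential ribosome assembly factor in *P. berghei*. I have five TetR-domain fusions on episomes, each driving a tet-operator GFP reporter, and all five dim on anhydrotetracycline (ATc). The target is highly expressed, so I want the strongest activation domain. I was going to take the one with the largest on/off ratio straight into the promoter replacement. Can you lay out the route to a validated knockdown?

Hold off on choosing, because the on/off ratio cannot identify the strongest domain. ATc pulls the entire fusion off DNA, and in this parasite TetR can drive expression without any domain. A fusion could switch cleanly while supplying only that baseline, which may be far too little for your gene. Variable episome numbers further blur the ranking.

1. Remake the candidates as single-copy integrants, and build a TetR-only line with the same locus, promoters and reporter. Your choice depends chiefly on this comparison.
2. Add wild type to measure autofluorescence, a fusion without operators to check operator dependence, and constitutive GFP to put brightness in perspective.
3. Confirm by immunoblot that the TetR proteins accumulate to similar levels.
4. Run flow cytometry on every line with and without ATc, gating schizonts by DNA content.
5. From untreated means, compute fold activation as (fusion − wild type) / (TetR-only − wild type). Use fusion minus TetR-only if the denominator approaches zero. Test each candidate against TetR-only across independent experiments, and treat a comparable result as no detectable domain contribution.
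6. Among those significantly above TetR-only, favour the brightest that also shuts off well. Keep repression as a separate score.
7. Make the promoter replacement, then confirm normal growth without ATc and depletion of the target protein with it. Beating TetR-only does not guarantee enough expression for an abundant protein. Conversely, a construct that passes these checks is a usable switch whichever part supplies the activation.
8. If parasites grow out late under treatment, check whether they have lost regulation before concluding that the gene is dispensable.

Validate any other life stage separately. Repression can work in blood and cultured liver stages, but do not count on feeding ATc to mosquitoes to silence the gene in oocysts or sporozoites.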